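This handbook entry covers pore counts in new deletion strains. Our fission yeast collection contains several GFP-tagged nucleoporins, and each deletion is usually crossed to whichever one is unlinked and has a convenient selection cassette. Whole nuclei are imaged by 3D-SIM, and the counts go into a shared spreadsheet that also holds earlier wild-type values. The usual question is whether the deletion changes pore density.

1. Build a wild type with your strain's exact nucleoporin and fluorophore. Counts depend on the marker, even among equally bright members of one subcomplex.
2. Establish each new marker's baseline over independent replicates beside the previous strain, because the offset cannot be predicted.
3. Image your stage-matched control in every experiment. Counts vary between replicates, so spreadsheet values cannot substitute.
4. Divide each nucleus's density (spots per surface area) by that control's mean, and report ratios across replicates. Relative changes carry between markers better than counts do.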